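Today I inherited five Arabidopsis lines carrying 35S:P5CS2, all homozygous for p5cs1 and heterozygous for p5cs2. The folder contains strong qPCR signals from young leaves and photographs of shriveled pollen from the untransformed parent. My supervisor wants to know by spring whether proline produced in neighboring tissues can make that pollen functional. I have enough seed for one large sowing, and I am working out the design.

Ordinarily I would avoid all stress and throw out any line that lost expression. The flaw is that 35S-driven P5CS can be strong in leaves and then fade at flowering, taking proline down to the mutant level. I might discard all five lines, or report no rescue when no extra proline had been offered. Mild salt can return floral proline to roughly the unstressed wild-type level without evidently worsening the pollen defect.

My main decision is therefore to water with 100 mM NaCl (5.84 g per liter) twice a week, beginning as flowering starts and continuing to the end. Wild type, untransformed parent and transgenics will each have a salted and a plain-water tray. Because salt stimulates native proline synthesis, the salted parent is my essential comparison.

Next I will measure free proline in three or more inflorescence samples from each group, adding stage 9–10 anthers and separate pollen samples if I can. Unless salted transgenics clearly surpass the salted parent and come close to unstressed wild type, failed rescue means nothing. This check matters because the regime comes from a single group, is not known to be optimal and has no established mechanism.

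I will score flowers that developed under treatment, lowering the dose if salted wild-type pollen looks abnormal. Promoter-GUS staining will tell me whether salt has moved the promoter's activity.

Then I will pollinate wild-type pistils and genotype the progeny for p5cs2. Unrescued plants should have nearly half their grains misshapen and hardly transmit the allele. Complete rescue would mean almost no misshapen grains and 50% transmission.

Even a proline-rich flower may fail to supply its pollen. I will request a pollen-specific line as a positive control, and a tapetum-driven line before I say anything about neighboring tissues in general.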